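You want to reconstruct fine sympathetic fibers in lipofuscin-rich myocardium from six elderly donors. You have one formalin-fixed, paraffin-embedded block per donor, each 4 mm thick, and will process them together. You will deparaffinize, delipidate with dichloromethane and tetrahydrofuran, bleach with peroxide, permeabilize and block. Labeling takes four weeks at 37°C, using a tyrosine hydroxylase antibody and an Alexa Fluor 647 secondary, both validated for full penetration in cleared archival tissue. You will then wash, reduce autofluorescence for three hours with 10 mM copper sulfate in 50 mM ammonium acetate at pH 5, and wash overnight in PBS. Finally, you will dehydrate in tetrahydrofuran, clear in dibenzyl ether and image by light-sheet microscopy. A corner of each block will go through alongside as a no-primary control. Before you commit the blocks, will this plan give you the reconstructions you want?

Getting antibody through 4 mm of archival myocardium would ordinarily be my main worry, but both reagents are validated for full penetration in such tissue, and four weeks is generous. Peroxide comes before labeling, so it cannot bleach the dye, and Alexa Fluor 647 tolerates solvent clearing well. Processing the blocks together should limit technical differences among donors.

The copper step has no such assurance. It comes after labeling, and copper's quenching is not specific to lipofuscin, so it can dim the fluorophore too, although laboratories report mixed results on this. What matters is which loses more. Lipofuscin is abundant in these hearts and does emit in the far red, but less strongly than at shorter wavelengths, and it forms granules that I can often distinguish from continuous fibers. The finest axons carry very little dye and may already be near the detection limit. Three hours at 10 mM could therefore give me a cleaner image with fewer traceable fibers. Moving copper-loaded tissue straight into PBS also risks precipitating copper phosphate, which would scatter the light sheet.

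Would I notice the damage? The no-primary corners would show a pleasingly dark background, but they contain no specific label whose loss I could measure. Thick nerve bundles would probably remain visible and make the staining look successful. Meanwhile, terminal branches would break up or vanish, and I could mistake that for sympathetic denervation in old age. With one block per donor, I could not count on a second attempt.

I am not sure that copper would cost more than it gains, since the balance depends on the dye, exposure and tissue. That uncertainty is too large to settle with all six specimens. I will hold the blocks and first stain a spare piece of comparable myocardium, then clear one half without copper and the other with it, rinsing in water on either side of the treatment. Copper stays in the protocol only if fine fibers are easier to trace at identical settings and matched depths.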